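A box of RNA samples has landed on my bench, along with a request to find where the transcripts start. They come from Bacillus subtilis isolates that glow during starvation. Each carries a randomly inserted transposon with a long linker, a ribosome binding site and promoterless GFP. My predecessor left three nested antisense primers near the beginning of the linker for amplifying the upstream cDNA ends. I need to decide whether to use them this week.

Could the glowing cells have spliced out these primer sites? That worries me in eukaryotic gene traps, where a cryptic acceptor beside the reporter can eliminate the linker and make reporter primers necessary. But Bacillus has no spliceosome. Transcription from a host promoter runs straight through the linker into GFP, so the existing primers are appropriate.

I'll do ordinary 5' RACE, reverse transcribing with the primer nearest GFP, tailing the cDNA and nesting with the other two. Then I'll sequence the products, trim the tail and transposon bases, and map the candidate starts.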